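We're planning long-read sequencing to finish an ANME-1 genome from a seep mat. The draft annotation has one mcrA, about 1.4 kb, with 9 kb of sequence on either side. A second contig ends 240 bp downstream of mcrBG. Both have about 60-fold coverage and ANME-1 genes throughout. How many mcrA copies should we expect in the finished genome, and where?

Most people would first suspect misbinning, but matching coverage and affiliation argue against that.

I'd look instead at where your present count comes from, which is a single recognition step applied to both intact and broken sequence. Anything that recognises only some forms of its target reports the rest as missing. Antithrombin, for instance, is used to detect a particular sulfate on cell-surface sugars, but binds only certain arrangements of it. Cells can lose all binding and keep most of that sulfate.

Your gene caller may similarly have accepted the short, self-contained gene while ignoring the start of another after mcrG. Predicting one isolated copy would then get both number and position wrong.

Two is a real possibility, because some ANME-1 have a 1.7 kb mcrA in the operon and a very similar truncated copy elsewhere. That similarity plausibly breaks the assembly. The evidence comes from only a few metagenomic genomes, so test the prediction on your draft now.

Extract the 240 bp and search all six frames against full-length ANME-1 McrA. Then see whether XerC/XerD-type integrases flank the short gene. If you find both the fragment and the integrases, expect the long reads to show a complete mcrBGA operon plus a separate truncated mcrA.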